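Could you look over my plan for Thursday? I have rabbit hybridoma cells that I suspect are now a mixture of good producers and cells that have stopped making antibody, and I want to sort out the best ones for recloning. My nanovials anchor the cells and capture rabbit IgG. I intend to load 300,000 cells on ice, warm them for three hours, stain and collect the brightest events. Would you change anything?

Your sort could mistake nonproducers for producers, because IgG shed during loading, even on ice, sticks to other cells' nanovials. Add unconjugated anti-rabbit IgG to the chilled cells at about 25 µg/mL before they meet the nanovials. Leave it in for loading, then rinse it out cold so it cannot intercept the real signal. Start with 30 minutes warm, since three hours may saturate good and middling clones alike. These settings come from human cells, so compare empty-nanovial background with and without blocker, and run a time course in case your hybridomas are slower.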